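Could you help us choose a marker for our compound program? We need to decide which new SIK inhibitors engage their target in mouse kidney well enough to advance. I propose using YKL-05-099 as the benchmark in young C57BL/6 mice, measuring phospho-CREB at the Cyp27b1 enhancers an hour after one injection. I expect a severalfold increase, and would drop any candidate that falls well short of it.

That cutoff could discard your cleanest compounds. YKL-05-099 raises parathyroid hormone (PTH), which probably produces its phospho-CREB signal. SK-124 brings CRTC2 to those enhancers while raising neither, so make it your benchmark and use CRTC2 binding, relative to vehicle, as your marker.

Results aren't uniform across labs, and your compounds need their own check. Measure serum PTH at 0.5, 1 and 3 hours, including harvest, against each compound's vehicle. Advance the candidates that recruit CRTC2 while PTH stays flat.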